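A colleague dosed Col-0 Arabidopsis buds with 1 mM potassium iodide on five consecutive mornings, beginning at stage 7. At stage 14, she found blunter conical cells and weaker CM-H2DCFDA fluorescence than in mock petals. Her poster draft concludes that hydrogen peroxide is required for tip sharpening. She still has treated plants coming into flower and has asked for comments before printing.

That conclusion assigns the blunt tips to peroxide loss when the treatment probably changed superoxide too. Days of iodide dosing raise the superoxide signal in mature petals, apparently because peroxide normally restrains its accumulation. Her stain cannot reveal this.

She should split sibling stage 14 petals between 10 µM CM-H2DCFDA and 40 µM dihydroethidium (DHE), each for 30 minutes in 50 mM phosphate buffer at pH 7.4, washing the former three times. DHE needs 514 nm excitation and collection at 520–600 nm. Its gain should be fixed on iodide-treated petals, because mock settings may saturate. Buds given 5 mM n-propyl gallate provide a control that should stain weakly with DHE.

For each dye, she should measure the central adaxial blade, subtract background and divide treated by mock. The expected ratios are above one for DHE and below one for CM-H2DCFDA, though labs disagree enough that she must verify this herself. If so, the poster should show both changes and say that less peroxide, more superoxide or both could blunt the tips.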